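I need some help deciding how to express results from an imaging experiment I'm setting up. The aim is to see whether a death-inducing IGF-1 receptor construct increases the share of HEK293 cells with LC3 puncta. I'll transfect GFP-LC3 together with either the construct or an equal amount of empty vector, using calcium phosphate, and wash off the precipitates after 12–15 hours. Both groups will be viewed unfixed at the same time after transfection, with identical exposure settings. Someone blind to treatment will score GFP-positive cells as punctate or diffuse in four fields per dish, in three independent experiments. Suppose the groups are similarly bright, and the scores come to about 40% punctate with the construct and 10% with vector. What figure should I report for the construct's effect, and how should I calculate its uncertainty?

My first thought is that GFP-LC3 can aggregate when overexpressed, and calcium phosphate precipitates can themselves induce puncta. But both groups get the same reporter, DNA load, wash and timing, and they are similarly bright. Those background sources should therefore be contained in the vector's 10%. To explain 40%, they would have to be four times as frequent with the construct, and I see no reason to expect that.

Next I consider whether cells drop out before scoring. Dying cells may detach, but producing a fourfold enrichment purely by loss would require removing about five-sixths of the diffuse cells while retaining every punctate one. That would be conspicuous, and losing stressed, punctate cells is more plausible, which would understate the effect.

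For uncertainty, if I assume roughly 200 scored cells per group, counting noise on the difference is about four percentage points per experiment, small beside 30. Fields within a dish share a transfection, however, so the independent sample size is three.

I'd report an increase of 30 percentage points, from 10% to 40% of GFP-positive cells, with fourfold as a secondary description. Pool the four fields per dish, calculate construct minus vector within each experiment, and average the three differences. The 95% confidence interval is that mean ± 4.30 × SD/√3, using the standard deviation of the differences. An SD of five points would give about 18 to 42. I'd label this as more cells with LC3 puncta, since autophagic flux is a separate measurement.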